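Removing a component also removes any restraint it imposed. In a gene enhancer, for example, some sites serve to block a repressor. Mutating them extinguishes expression, so they look activating, but mutating the repressor's sites as well brings expression back and exposes their real role.

Immunology offers a similar pattern. Infected mice can fare worse without one T cell subset than without both. The mechanism is unknown, but the remaining subset possibly does harm when unopposed. Neither single removal measures just the missing part.

**Worked case**

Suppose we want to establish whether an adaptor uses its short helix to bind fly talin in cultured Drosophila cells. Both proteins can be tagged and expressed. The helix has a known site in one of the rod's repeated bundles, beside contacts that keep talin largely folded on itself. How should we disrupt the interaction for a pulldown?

The known site borders a restraint, so altering it could free the other bundles, much as the repressor is freed. Continued binding might then wrongly suggest that the helix is unnecessary.

In mammalian talin, deleting or destabilising a proven site can raise recovery above a low wild-type baseline, probably by unmasking others. In flies this remains a suspicion. Disrupt the adaptor, substituting alanine for its helix's most buried hydrophobic residues. To check for masking, test both adaptors against intact and bundle-deleted talin, three times, normalising to captured bait. Hidden sites for the helix should give retained or increased binding that the alanines abolish.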